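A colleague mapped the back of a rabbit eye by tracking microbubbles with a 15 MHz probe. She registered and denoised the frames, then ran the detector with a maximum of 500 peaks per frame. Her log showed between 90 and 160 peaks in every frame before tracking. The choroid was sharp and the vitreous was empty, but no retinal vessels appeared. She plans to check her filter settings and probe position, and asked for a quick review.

Go ahead with the filter and position checks. A detection maximum can erase a faint layer when frames fill their allowance and only the brightest peaks survive. Her busiest frame held 160 peaks against an allowance of 500, so nothing was discarded, and lifting the maximum would produce the same map.

She should confirm that filtering preserves slow flow and that the plane crosses the horizontal band containing the rabbit's retinal vessels. Sensitivity and actual perfusion come next. Meanwhile, she can describe the vessels as not reconstructed with these settings.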